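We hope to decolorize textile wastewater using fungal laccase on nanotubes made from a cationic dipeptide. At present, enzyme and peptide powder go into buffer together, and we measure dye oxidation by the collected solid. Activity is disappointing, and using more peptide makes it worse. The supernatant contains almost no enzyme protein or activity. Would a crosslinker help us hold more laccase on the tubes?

Your empty supernatant suggests that capture is already good, so a crosslinker is unlikely to help. Suspect the peptide that has yet to assemble. It can inhibit an enzyme that tolerates completed tubes, and your recipe exposes laccase to it from the start.

This behavior is established for RubisCO with only a few peptides. Test laccase in plain buffer, in newly dissolved peptide, and with an equal concentration of isolated tubes. Also spin your usual mixture for five minutes at 8,000 g, where a pellet would suggest precipitation.

If dissolved peptide is responsible, add laccase last. Sonicate 10–20 mM peptide briefly in compatible buffer and let it stand for three days at room temperature. Collect the tubes at about 400,000 g for one hour at 4 °C, and replace the monomer-containing liquid with clean buffer. At a pH where laccase is negatively charged, load several doses for 16–20 hours at 4 °C, then collect and resuspend.

Divide total pellet activity by that of matched free laccase to compare recoveries. Repeat with another lot, since partial assembly during storage can make old powder look deceptively good.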